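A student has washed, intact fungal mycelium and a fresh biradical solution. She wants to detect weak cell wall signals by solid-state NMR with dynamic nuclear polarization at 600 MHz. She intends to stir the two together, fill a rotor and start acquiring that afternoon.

What could go wrong? She may get no enhancement, however long she stirs, probably because the radical stays too far from the densely packed wall polymers.

What should she do instead? She should grind about 5 mg of mycelium in 50 µL of the solution for 10–15 minutes. Penetration matters more than speed or gentleness.

How will she know it worked? She should compare wall peaks at 99–105 ppm with microwaves on and off. A roughly thirtyfold gain is plausible, but evidence is limited, so she must measure her own.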